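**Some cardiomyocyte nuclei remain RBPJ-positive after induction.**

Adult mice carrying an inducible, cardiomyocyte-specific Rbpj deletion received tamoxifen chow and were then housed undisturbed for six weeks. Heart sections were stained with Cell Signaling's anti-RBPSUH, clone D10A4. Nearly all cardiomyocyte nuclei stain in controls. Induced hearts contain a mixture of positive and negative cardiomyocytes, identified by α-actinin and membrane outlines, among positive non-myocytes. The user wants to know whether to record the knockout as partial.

Record it as partial. Negative nuclei are suspect when the antibody is T6709, whose signal seems to reflect Notch activation and is nearly absent from resting heart regardless of genotype. These sections were stained for total RBPJ, so the ordinary reading applies. Quantify the loss as 1 − (positive cardiomyocyte fraction in induced hearts ÷ that in controls), and review tamoxifen delivery if more deletion is needed. Because reports on these antibodies vary, verify during counting that negative myocytes have stained non-myocyte neighbors.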